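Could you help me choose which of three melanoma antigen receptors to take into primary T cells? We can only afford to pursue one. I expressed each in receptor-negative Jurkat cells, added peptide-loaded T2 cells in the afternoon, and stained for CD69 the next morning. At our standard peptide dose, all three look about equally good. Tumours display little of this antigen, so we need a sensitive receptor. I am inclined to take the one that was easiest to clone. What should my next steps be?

CD69 builds up during stimulation and then levels off. An efficient receptor gets there early, while a weaker one can arrive by morning. Your tie could therefore conceal something like a tenfold difference in antigen requirement, so rank the candidates again before choosing.

1. Check that surface CD3, and tetramer binding relative to CD3, are comparable.
2. Titrate the peptide in triplicate cocultures and **stop them all at 4 hours**.
3. Include vehicle-treated T2 cells, receptor-negative Jurkat cells, and a 4-hour plate-bound anti-CD3 stimulation of each line.
4. Record CD69 intensity and percentage positive on live Jurkat cells, excluding the T2 cells.
5. Provided the anti-CD3 responses match, favour the receptor that needs the least peptide to reach a shared response level.

Four hours is a starting point with limited evidence behind it. Pilot 2, 4, 6 and 20 hours to confirm that your best responder is above background and still climbing. Let cloning convenience decide only if the tie survives earlier sampling. Once you move into primary cells, establish their timing afresh.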